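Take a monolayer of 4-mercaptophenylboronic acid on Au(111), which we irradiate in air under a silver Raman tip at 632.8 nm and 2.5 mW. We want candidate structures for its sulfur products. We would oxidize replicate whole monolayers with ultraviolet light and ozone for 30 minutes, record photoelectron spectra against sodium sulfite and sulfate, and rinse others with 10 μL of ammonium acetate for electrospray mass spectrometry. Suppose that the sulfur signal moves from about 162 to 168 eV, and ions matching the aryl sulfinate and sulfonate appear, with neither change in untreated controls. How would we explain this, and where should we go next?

We would explain this as oxidation of the gold-bound thiolate to aryl sulfinate and sulfonate, and take both forward as candidates. The shift from 162 to 168 eV indicates highly oxidized sulfur, chiefly sulfonate, while the ions show that some retains its ring. Untreated controls argue against oxidation during handling or electrospray. Ultraviolet light and ozone may act differently from the tip, but that matters little here, since we only need plausible structures to test. Next we would calculate Raman spectra for both products on gold and compare them with the new bands under the tip, particularly the sulfur–oxygen stretches at roughly 950 to 1,200 cm⁻¹.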